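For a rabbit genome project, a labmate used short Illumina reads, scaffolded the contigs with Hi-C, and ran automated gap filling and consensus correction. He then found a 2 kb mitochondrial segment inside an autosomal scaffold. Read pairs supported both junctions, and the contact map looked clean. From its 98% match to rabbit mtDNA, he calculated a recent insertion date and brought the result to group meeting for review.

Total-DNA libraries cover the mitogenome far more deeply than any chromosome, so gap filling or correction may put mitochondrial bases inside an old nuclear insertion. His contacts and junction pairs confirm only placement. An interior that is really 90% identical would be around five times older than he calculated.

He should find the same flanks in independent rabbit and hare assemblies and score each intervening copy against one mitogenome. Similar identities would support his sequence. If his is several points higher, he should sequence an amplicon primed in both flanks and date that instead.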